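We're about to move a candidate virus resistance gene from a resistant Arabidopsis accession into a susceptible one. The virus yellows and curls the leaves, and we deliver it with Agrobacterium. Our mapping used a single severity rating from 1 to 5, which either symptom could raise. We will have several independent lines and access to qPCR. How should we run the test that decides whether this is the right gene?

**Best answer:** Give yellowing and curling a score each, and judge both against infected susceptible controls. A transgene can sharply reduce virus and yellowing while leaving curling almost intact. Your mapping scale would give such a plant 3 out of 5 for curling alone, and expecting it to resemble the donor could cost you a working gene. How widely this happens is unknown, so let your first infection decide which scale you keep.

1. Grow about ten plants per independent line at 20°C with 8-hour days. Include infected empty-vector controls and mock-inoculated plants of every line.

2. Rate each symptom as 1 if absent, 2 if very mild, 3 if established in at least two leaves, 4 if more widespread, and 5 if severe almost throughout.

3. Do this 10, 14 and 28 days after inoculation, comparing each symptom with controls by Mann–Whitney test. Slight curling differences can be gone by two weeks, and protection from yellowing can weaken by four.

4. Sample young leaves and shoot apices on days 8 and 14. Use qPCR with a plasmid standard curve to find viral copies per picogram of total DNA. Control load divided by line load is the fold reduction.

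5. If the symptoms track each other, keep your mapping scale. If they part ways, keep both scores. Reduced load then supports partial resistance, whereas unchanged load suggests tolerance. If mocks curl, suspect the transgene.

6. Confirm any protection using bombardment, to rule out a block to Agrobacterium delivery.

7. Before believing a negative result, verify the splice isoform and that protein accumulates. The wrong isoform can make protein without protecting, and a transcript does not guarantee detectable protein.

Accept the gene when independent lines have less virus and at least one milder symptom, even if the donor remains healthier.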